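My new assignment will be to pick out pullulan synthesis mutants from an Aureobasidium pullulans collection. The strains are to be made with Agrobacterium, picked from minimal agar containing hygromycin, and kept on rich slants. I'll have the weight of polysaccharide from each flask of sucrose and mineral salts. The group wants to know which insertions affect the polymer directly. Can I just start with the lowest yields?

The lowest yields might belong to strains that can't feed themselves. Minimal selection after Agrobacterium treatment can leave such mutants in a fungal collection, and although I don't know that it does in this species, that is reason to check. I'll purify each candidate and the parent from single cells, free of bacteria, on rich medium. Then I'll spot equal numbers of washed cells, well separated, on rich agar and minimal agar without supplements or antibiotic. I'll hold back poor growers for nutritional follow-up and start with low yielders that grow normally on both.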